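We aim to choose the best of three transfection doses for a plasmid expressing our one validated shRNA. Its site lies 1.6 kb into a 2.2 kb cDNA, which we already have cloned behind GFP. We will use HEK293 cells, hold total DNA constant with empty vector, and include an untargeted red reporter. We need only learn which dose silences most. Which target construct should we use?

**Review.** Unequal DNA loads would be the usual complaint, but the filler plasmid deals with that. More interesting is that the score will reflect the site's surroundings as well as silencing. Such a contribution creates false winners when competitors receive different amounts of it. Long inserts behind GFP can understate knockdown, especially at distant sites, which is why different hairpins should be ranked on separate fragments of about 400–650 bp.

This proposal, however, compares one hairpin with itself. Every dose acts on the same site in the same transcript. All three percentages may read low, but position favours none of them, and only their order is wanted.

Use the existing full-length reporter. Read the cells by flow cytometry at 48 hours, express green and red signals relative to the empty-vector control, and divide green by red. Choose the dose with the lowest ratio, provided that its red signal stays near the control's.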